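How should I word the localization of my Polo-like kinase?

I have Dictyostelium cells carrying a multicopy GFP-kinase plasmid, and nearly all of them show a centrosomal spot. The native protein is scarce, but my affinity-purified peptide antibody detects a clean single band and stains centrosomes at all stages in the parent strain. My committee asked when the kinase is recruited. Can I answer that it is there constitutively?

That answer could turn a visit lasting minutes into residence for a whole eight-hour cycle. Plasmid overexpression can keep a regulator on the centrosome, and your band could conceal a similarly sized permanent protein that the antibody also binds. Both faults mimic permanence, so the match settles nothing. Cross-reaction is only a possibility, which staining depleted cells would test.

For now, report both observations and leave recruitment open. Then measure it:

1. Flank codon-optimized mNeonGreen and a resistance cassette with the last 500–700 coding base pairs, minus the stop codon, and 500–700 downstream base pairs. The native promoter must drive the fusion.
2. Transform the linearized construct, confirm by genomic PCR, and compare growth, development and mitotic length with the parent.
3. If you need more signal, use tandem mNeonGreen with a flexible linker and differently encoded copies. Do not boost expression.
4. Film with red tubulin every 15 seconds, timing appearance and loss from interphase microtubule breakdown.

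Favor a healthy knock-in if the results conflict, and call unlabeled stages "not detectable."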